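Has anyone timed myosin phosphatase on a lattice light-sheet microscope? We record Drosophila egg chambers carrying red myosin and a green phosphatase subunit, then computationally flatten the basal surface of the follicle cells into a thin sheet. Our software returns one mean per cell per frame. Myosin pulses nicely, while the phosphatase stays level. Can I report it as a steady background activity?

Best answer: Not yet. Phosphatase shifts within the basal surface toward each myosin pulse, so a cell mean cancels gains against losses on any microscope. Trimming off the junctions leaves most of that cancellation.

Register each cell and time-average its myosin channel. Place a small square inside the half-maximum contour of the brightest medial patch, and keep it fixed relative to the cell. Plot both channels from the square and the whole cell, bleach-corrected and normalized to their means. Local phosphatase pulses with a level total suggest redistribution, provided an inert fluorophore stays flat there.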